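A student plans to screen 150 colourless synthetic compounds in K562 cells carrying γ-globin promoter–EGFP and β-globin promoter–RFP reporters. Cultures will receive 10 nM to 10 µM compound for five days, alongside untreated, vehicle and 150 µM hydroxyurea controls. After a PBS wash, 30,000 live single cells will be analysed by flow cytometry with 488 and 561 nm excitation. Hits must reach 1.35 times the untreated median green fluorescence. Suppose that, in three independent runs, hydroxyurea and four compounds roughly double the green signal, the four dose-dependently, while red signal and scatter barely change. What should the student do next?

A reproducible, dose-dependent doubling is well above the 1.35-fold threshold and matches the positive control. Stable red fluorescence and scatter argue against larger cells or a general increase in protein expression.

Retained compound could in principle add green fluorescence of its own. To explain this result, however, it would have to absorb at 488 nm and, after washing, emit about as much as the cells' entire baseline signal from an already active γ-globin reporter. Colourless compounds absorb little visible light, and any fluorescence they have generally requires ultraviolet or violet excitation. Conversion into a bright, retained metabolite is possible, but it is an unlikely explanation for four hits at 10 µM or less. Direct fluorescence is therefore no reason to hold them back.

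The more relevant limit is that a promoter reporter may not reproduce regulation of the native locus, particularly as K562 cells already favour embryonic and fetal globins. This limits claims about adult red cells without undermining the screening result.

The student should advance all four as probable γ-globin reporter activators. The next step is to measure endogenous γ-globin mRNA by RT-qPCR and fetal haemoglobin by antibody staining or HPLC at active, non-toxic doses, alongside vehicle and hydroxyurea. Confirmed compounds should then be tested in primary adult erythroid cultures, where a shift in the balance of γ- and β-globin can be properly assessed.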